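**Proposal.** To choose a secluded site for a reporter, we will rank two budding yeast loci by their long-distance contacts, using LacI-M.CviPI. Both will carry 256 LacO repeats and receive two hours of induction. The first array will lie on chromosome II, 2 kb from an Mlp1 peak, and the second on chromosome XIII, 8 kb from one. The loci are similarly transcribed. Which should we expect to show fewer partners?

**Review.** The two measurements will be made at unequal distances from a point of attachment. When a count depends on a probe wandering into things, less slack probably means fewer encounters, however crowded the surroundings. The count then partly describes the mounting of the probe.

Here each array is tied to a nuclear pore at its Mlp1 peak, and the first has a quarter as much chromatin to move on. I expect it to score lower, so you could declare that locus secluded even if the two regions were equally well connected.

Placement within about 3 kb of a pore site lowers the distant count several-fold to over tenfold relative to 6–9 kb, easily enough to reverse your ranking. Matching local methylation won't make the comparison fair, since local contacts are spared. Please relocate the first array to about 8 kb from its nearest peak, and inspect both flanks at each locus for closer ones. Rank the loci only at matched distances, and list those distances with the counts.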